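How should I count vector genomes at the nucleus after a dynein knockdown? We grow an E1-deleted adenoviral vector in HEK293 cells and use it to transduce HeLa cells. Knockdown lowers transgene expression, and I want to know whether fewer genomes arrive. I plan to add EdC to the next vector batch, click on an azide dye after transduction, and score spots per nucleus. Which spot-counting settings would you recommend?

Change the label first, or you will probably have almost nothing to count. The vector replicates in HEK293 cells, but EdC does not usefully label its DNA there. Add 50 µM 5-vinyl-2′-deoxyuridine (VdU) from 4 hours after infection until harvest. Stain fixed, permeabilized samples with fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. This probe intercalates into DNA, which speeds the reaction, whereas ordinary tetrazine dyes can fail entirely. Confirm that replication compartments stain in your HEK293 cells before making the batch, then set your spot threshold using identically stained unlabeled vector.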